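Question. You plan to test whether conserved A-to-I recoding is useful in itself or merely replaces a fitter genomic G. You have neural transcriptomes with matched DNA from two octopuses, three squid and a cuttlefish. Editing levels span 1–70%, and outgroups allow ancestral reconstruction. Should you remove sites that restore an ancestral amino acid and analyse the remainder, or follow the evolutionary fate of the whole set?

Model answer. Genomic polymorphisms can masquerade as editing, but matched DNA deals with that. More troubling is that the first option uses history to decide present function. Such a filter separates two explanations only if they predict different histories. Otherwise it awards shared evidence to one side.

Compensation predicts editing where G used to work. So does adaptation, which needs both protein variants to be tolerated. Removing restorative sites can therefore discard useful editing while retaining nonrestorative sites that now prefer G, understating the case for adaptation.

Follow the whole set, since restoration shows only that G was once tolerated. If editability has no value, each site prefers A or G, and those preferring G should acquire it at least at the neutral rate.

For each ancestor-to-descendant path, infer ancestral editing from two species other than the tested descendant, at least one descending from that ancestor. Count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). Assuming that weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A. Expect at least NA × RN + (N − NA) × RS substitutions, where RN and RS are background nonsynonymous and synonymous A-to-G rates. A significant deficit against simulations of this null supports adaptation collectively.

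Labs disagree, for unresolved reasons, on whether coleoid recoding sites become G less or more often than synonymous edited sites. Repeat the test, varying species sampling and the ancestral editing rule separately.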